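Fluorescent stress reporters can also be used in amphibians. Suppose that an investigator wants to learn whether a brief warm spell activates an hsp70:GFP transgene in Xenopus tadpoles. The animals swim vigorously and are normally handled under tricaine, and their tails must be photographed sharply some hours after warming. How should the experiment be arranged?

Warm the tadpoles unanesthetized, and immobilize all groups alike just before photography. In zebrafish embryos, tricaine during mild heating abolishes the hspb11:GFP response. For another species and promoter, this is a risk to check.

If warming seems to require anesthesia, first compare heated and unheated animals, each with and without buffered tricaine, using 20–30 per group. Wash them all afterward and image identically. Induction only without tricaine reveals masking, while none in either condition calls for checking the stimulus and readout. Adopt anesthesia during warming only if both conditions show equal induction.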